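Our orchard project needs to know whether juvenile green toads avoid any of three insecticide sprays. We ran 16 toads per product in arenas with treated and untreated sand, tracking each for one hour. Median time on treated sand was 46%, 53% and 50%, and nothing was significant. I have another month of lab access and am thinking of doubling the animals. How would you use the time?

Spend the month on 24-hour recordings. Toads can divide their first hour evenly and later rest mostly on clean sand, so all three results remain inconclusive. Doubling the animals would narrow the first-hour intervals without limiting how strong later avoidance could be.

Run arenas in parallel, lit by infrared overnight, and score one position every 15 minutes, which sacrifices very little. Compare individual percentages on treated sand with 50% using Wilcoxon signed-rank tests, controlling the false discovery rate across the sprays. Lengthen the recordings if cumulative occupancy is still changing.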